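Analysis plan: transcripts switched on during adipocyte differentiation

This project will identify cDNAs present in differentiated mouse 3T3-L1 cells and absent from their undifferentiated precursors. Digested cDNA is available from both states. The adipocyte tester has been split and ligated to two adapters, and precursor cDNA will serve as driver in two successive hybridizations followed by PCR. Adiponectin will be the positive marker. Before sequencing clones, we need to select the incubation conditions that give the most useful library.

We will pair a long first hybridization with an increase in PEG from 5% to 15% for the second. Extra time improves subtraction and normalization, but it consumes the single strands that must later form hybrids bearing both adapters. Extending time alone beyond roughly 18 hours can therefore eliminate the amplifiable library. Added PEG restarts annealing by increasing the effective concentration of the remaining strands.

1. We will test first incubations of 8, 18, 30 and 45 hours, each with and without the increase. Optimizing time at 5% alone could lead us to discard the duration that performs best at 15%.
2. For every condition, 10 ng of each tester will be mixed separately with a 60-fold excess of driver in 5 µl of hybridization buffer containing 5% PEG 8000.
3. Reactions will be denatured under oil and kept at 68 °C for their assigned time.
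4. Partners will be combined without further denaturation. Stock volume will equal V × (target − current)/(stock − target), where V is the combined volume. Raised-PEG reactions will thus receive 2.9 µl of 50% stock per 10 µl.
5. After another 24 hours, all reactions will undergo dilution, end filling and nested suppression PCR.
6. Product formation will be assessed first. Blank conditions will count as failures, and we will not rely on additional cycles to recover them.
7. Quantitative PCR will compare each remaining library with the starting cDNA. Adiponectin should rise, while several abundant and rare shared transcripts should converge to low but detectable levels.
8. We will sequence the most enriched condition that amplifies reproducibly.

We expect 45 hours with raised PEG to be a strong candidate, although the evidence for these settings is narrow. Input, complexity, salt and PCR sensitivity can all shift the failure time. If the increase proves impractical, we will use 8 hours and accept weaker enrichment. Modestly induced genes will probably benefit less than the marker.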